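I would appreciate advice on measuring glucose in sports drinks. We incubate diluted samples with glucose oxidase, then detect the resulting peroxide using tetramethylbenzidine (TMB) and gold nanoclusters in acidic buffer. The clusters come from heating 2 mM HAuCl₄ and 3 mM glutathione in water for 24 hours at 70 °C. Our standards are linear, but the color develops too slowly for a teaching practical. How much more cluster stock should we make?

Try making a more active stock before making a larger one. Your mixture grows clusters at roughly pH 2, and scaling it up spends more gold on a slow catalyst. Growth near pH 10 can raise the TMB oxidation rate around thirtyfold with little change in size or glutathione content.

Keep your final gold and glutathione concentrations, but include 14 µL of 1 M NaOH per milliliter of reaction. Confirm about pH 10 before heating, then heat and purify as before. Leave the glucose oxidase incubation alone and develop the color separately near pH 3, because the clusters lose activity in neutral solution.

Compare old and new stocks at the same gold concentration with TMB and 1 M peroxide, subtracting the cluster-free blank from each initial slope at 652 nm. If they perform similarly, recheck the synthesis pH and try several amounts of NaOH.

The evidence is limited, and your samples generate far less peroxide than this check uses. Run your glucose standards with both stocks before setting the class timetable.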